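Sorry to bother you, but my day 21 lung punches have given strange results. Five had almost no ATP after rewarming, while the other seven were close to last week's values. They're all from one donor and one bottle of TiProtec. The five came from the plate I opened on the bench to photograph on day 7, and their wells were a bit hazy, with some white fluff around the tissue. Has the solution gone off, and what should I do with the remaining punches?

This looks like contamination, probably fungal, picked up when the plate was opened on day 7. Haze and white fluff are typical, and moulds can grow slowly in the fridge. The TiProtec is unlikely to have gone off, since seven punches from the same bottle held their ATP.

Seal and discard that whole plate as biohazard waste, including any clear wells. Antifungals won't make those punches trustworthy again. If you want confirmation first, look through the closed plate on an inverted microscope for branching filaments or budding yeast. Exclude the five readings as suspected contamination.

Keep the punches in the other plates, provided their wells are clear. Incubate a spare from each in antibiotic-free medium for three to five days and watch for growth. Test a little TiProtec the same way, keeping duplicates at room temperature for a week because some fridge moulds grow poorly at 37°C. Replace the bottle if its sample grows anything. Meanwhile, clean the fridge shelf and the incubator used for rewarming.

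I'd use the healthy punches soon, as function becomes less dependable by three weeks. Next time, seal a separate plate for each time point and keep a spare just for photographs.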